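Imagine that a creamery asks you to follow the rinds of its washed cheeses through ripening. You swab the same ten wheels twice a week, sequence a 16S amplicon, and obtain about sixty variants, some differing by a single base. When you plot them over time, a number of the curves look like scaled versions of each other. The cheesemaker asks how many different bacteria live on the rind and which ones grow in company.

Matching curves might be two organisms or two versions of a gene inside one. It is tempting to say that a constant ratio with random scatter means one, and that lingering departures mean two. Yet species that feed each other can move in lockstep, and shared copies can slide apart as strains with different copy proportions compete. We therefore work in six steps.

First, find strongly correlated pairs within each wheel. Examine counts and proportions, since read depth can manufacture correlation in the former and normalization in the latter. These pairs are only candidates.

Second, classify both members with a curated reference, preferably for dairy, and work out their percent identity.

Third, and this matters most, BLAST both against entire genomes from both taxa and their close relatives. Write down each variant's best full-length match in every genome. One representative sequence per species cannot show you variation among copies.

Fourth, combine a tightly covarying pair when a single genome contains both exactly, at separate loci. Do so even if the ratio drifts, noting that several strains may be present.

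Fifth, retain two organisms when each sequence fits a different taxon and fits the other's genomes badly, even with a perfectly level ratio. Your yardstick is the divergence among copies in those genomes, typically no more than about 1%. Whether the two interact or simply like the same conditions remains open.

Sixth, when similar variants never appear in one genome, give the count both ways. Draft assemblies often collapse copies, and this cellar's strain may be unsequenced.

Afterward, test each merge. Three copies to one should give roughly three reads to one, and neither variant should flourish alone. Where genomes are scarce, call merges provisional. The procedure's error rate is unknown, and a reference shows only that sharing is possible, so sequence isolates from the rind when the answer really matters.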